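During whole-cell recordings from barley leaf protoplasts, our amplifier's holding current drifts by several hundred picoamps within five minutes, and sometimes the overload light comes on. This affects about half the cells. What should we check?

Most likely the seal is deteriorating, with the overload appearing when the leak exceeds the amplifier's range. Compare a small test pulse just after break-in and during the drift. Falling input resistance, with an instantaneous, linear current reversing near 0 mV, indicates leak.

If so, watch the cell. Swelling or shrinking means an osmotic mismatch, so measure both solutions, match the bath to the wash medium, and start with the internal about 20 mOsm higher. If the tip moves, tighten the holder, secure the tubing and slow the perfusion. Otherwise, release all suction after break-in, seal in 5 to 10 mM Ca²⁺, and try a fresher, more gently digested prep.

If the growing current rectifies or is blocked by Ba²⁺ or TEA, it is probably a real conductance. Hold nearer the K⁺ equilibrium potential, and include about 5 mM EGTA and 2 mM fresh MgATP in the pipette. Overload only during large steps usually just calls for lower gain.

If resistance stays steady while the current drifts, suspect the electrodes. Rechloride the wires, renew the agar bridge, and keep about 10 mM chloride in the internal. An open pipette should drift no more than a millivolt or two in five minutes.

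Should all that pass, run the model cell for ten minutes. Drift there implicates the headstage or amplifier.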